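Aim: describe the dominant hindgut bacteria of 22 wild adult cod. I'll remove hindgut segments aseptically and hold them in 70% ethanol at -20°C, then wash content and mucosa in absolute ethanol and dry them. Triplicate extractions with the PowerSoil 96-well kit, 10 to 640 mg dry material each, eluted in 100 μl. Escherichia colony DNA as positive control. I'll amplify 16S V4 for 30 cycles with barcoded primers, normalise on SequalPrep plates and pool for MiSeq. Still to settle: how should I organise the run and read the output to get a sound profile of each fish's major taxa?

Run all 66 extracts together in randomised positions, and read each fish's profile as the mean relative abundance across its triplicates. This should recover the major taxa reliably.

Put several extraction blanks and a no-template PCR control in spare wells, and keep the Escherichia control apart from the samples. Homogenise each specimen before splitting it, and keep loads below about 250 mg, using less if the dry material soaks up the lysis buffer. Check amplicon yields before SequalPrep evens them out.

Could reagent DNA dominate the 10 mg extracts? It would have to rival the sample's own bacterial DNA. At roughly ten million or more bacteria per gram of wet content, 10 mg dry should supply at least hundreds of thousands of cells, giving thousands of 16S copies per microlitre of eluate. Reagent background is more like tens to hundreds. It could add minor taxa, but is very unlikely to displace the dominant ones.

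Merge and denoise the reads, remove chimeras and host or organelle sequences, and classify to genus where V4 allows. About 10,000 reads per extract is ample. Confirm that triplicates agree, repeat any that amplified poorly, and then average them, keeping the fish as the unit of replication. For each cod, report taxa above about 1% as shares of 16S reads, along with how many of the 22 carry each.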